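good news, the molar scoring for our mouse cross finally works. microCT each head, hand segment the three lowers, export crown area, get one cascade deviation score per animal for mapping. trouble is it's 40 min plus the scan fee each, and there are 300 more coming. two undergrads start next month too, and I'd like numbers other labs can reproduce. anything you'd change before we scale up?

I'd try photographs instead of microCT. If your score uses projected crown area, an occlusal photo of a cleaned jaw gives you that in minutes with no scan fee, and cleaning can be batched.

1. Test it on about 30 animals you've already scanned, spanning the range of scores. Use a camera on a stereomicroscope with fixed magnification, diffuse light and a scale at crown height. Level the tooth row in putty, and watch m3, which tilts and falls out easily during cleaning.

2. Outline the crowns in Fiji, then remount and repeat on another day. Compare methods on the final deviation score, since it compounds the errors from all three teeth. I'd switch if the intraclass correlation is around 0.9 and the differences don't track tooth size.

3. If photos fall short, or you need 3D surface area, keep CT but scan several hemimandibles per tube. Use your hand segmentations to train a model such as nnU-Net, check it on animals it hasn't seen, and have the students correct its output.

4. Write an illustrated protocol fixing the side, orientation, boundaries between touching teeth and exclusions for wear. Collect animals at a consistent age, ideally six weeks or older so m3 is fully erupted.

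5. Have both students measure the same 20 jaws before starting. Then assign animals randomly, blind to genotype, with 10% overlap to catch drift. Splitting the work by family could make observer differences look genetic.

6. Map the three areas and the two ratios as well as the deviation score, with sex and batch as covariates. A locus can move animals along the cascade line without changing their deviation, so the score alone would miss it.

7. Export maximum crown length and width too, and map a second score based on length. Width can change differently along the row, so the same m3 can be above prediction by length and below it by area, and neither is established as the better measure. They may agree in your cross, which you can check on your existing segmentations. Report the direction for each.

For other labs, deposit the images, outlines, protocol and scoring script. Keep the labelled jaws too, so you can scan the interesting genotypes later.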